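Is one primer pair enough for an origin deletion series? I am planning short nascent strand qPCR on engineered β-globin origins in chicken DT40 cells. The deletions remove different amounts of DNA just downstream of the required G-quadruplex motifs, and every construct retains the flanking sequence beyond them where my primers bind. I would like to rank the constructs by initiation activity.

No, because those deletions pull your amplicon toward the motifs. In this system, a shortened origin reads about twice as strong when measured less than 200 bp closer, so your ranking would partly reflect position.

For each construct, count from the last required G-quadruplex to the amplicon, going 3′ along the G-rich strand. Move the amplicon further into the flank by about the length removed from that interval. This eliminates most of the apparent gain. Calibrate every pair on genomic DNA from its own line, then rank the constructs at the matched distance.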